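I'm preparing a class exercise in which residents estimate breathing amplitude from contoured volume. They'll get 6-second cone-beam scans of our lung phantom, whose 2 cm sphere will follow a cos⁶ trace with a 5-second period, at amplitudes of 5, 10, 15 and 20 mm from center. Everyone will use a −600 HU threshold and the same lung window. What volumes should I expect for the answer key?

The exercise assumes that everywhere the sphere goes gets recorded, however little time it spends there. Reconstruction doesn't treat positions equally. Those held for much of a rotation are supported by many views, whereas those crossed quickly get a handful, and dissolve into streaks that a threshold rejects.

A cos⁶ trace rests near exhale and darts through inhale. On your longer strokes, the residents will therefore outline little more than the resting sphere, and will rank the largest motions as the smallest.

You might expect a gentle decline, but this system is known to drop abruptly. At 5 and 10 mm, the contour matches the 4DCT maximum intensity projection, so put roughly 7 and 10 cc in the key. At 15 and 20 mm, expect about 5 cc both times, which is 1.2 times the static 4.2 cc. That is only about 40% and a third of the respective envelopes, and amplitude can't be recovered from it.

Calculate the geometric answers as πd³/6 + πd²A/2, for diameter d and amplitude A, which gives about 14 and 17 cc for those two settings. Then acquire them with 60-second scans, which come within about 1 cc of the 4DCT volume, and have the residents estimate amplitude from those.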